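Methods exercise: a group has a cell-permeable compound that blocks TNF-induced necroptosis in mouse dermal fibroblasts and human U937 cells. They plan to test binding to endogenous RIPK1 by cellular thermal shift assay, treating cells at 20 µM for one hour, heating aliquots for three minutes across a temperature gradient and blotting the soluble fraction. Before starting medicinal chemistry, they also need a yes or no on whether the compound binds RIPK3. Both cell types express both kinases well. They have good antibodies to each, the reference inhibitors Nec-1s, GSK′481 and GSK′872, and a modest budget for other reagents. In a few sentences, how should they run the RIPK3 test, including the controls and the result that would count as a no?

The tempting route is to reprobe the RIPK1 thermal shift blots for RIPK3, since the cells and antibodies are already there. But those bands measure how much protein stays soluble after heating. Binding shows up only if it changes the step that leads to aggregation, and the group needs a negative result that means something.

Poor entry is unlikely for a compound that protects these cells, and detection should be easy with good expression and antibodies. Protection itself can't settle the question, because blocking either kinase stops TNF-induced necroptosis.

What troubles me is that full-length RIPK3 might leave solution through its RHIM region or its partners, regardless of whether the kinase pocket is occupied. A real binder could then give no shift. GSK′872 would expose a completely unresponsive assay, but even a good shift with it wouldn't guarantee that a different chemical series stabilizes the protein. I therefore want a signal that depends on occupancy, and competition with a commercial desthiobiotin-ATP probe gives that using their existing antibodies.

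I would have them preincubate desalted lysates from both unstimulated cell types with vehicle or compound up to 20 µM, label briefly so the covalent probe doesn't overwhelm reversible binding, then denature, capture on streptavidin and blot RIPK3 against input. Denaturing keeps RIPK3 from riding down on labeled RIPK1. GSK′872 is the positive control and Nec-1s the negative control. GSK′481 adds little here, particularly given its weak activity on mouse RIPK1.

They should call it a no if, across three independent experiments in each species, RIPK3 capture stays within about 20% of vehicle at the top dose, while GSK′872 largely abolishes capture and Nec-1s leaves it intact. If GSK′872 fails, the run gives no answer. I'd be fairly confident in that as a no for binding at or affecting the ATP pocket, which is enough to start chemistry, although it cannot exclude a silent site elsewhere. A flat melting curve would not count.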